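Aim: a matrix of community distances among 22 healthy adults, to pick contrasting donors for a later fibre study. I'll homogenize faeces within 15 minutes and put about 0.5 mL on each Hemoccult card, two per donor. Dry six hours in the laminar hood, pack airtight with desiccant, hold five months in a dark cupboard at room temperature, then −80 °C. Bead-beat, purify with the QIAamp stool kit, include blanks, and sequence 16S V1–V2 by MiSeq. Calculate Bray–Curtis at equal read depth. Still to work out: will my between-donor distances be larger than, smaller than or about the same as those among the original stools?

The cards preserve stool by drying it. Once water is gone, bacteria stop growing and nucleases do very little, and the desiccant and darkness keep it that way. Sequencing needs no live cells, only intact stretches of roughly 350 bases for V1–V2, which dry DNA should readily retain over five months.

The main opportunity for change is the few hours while the spots are still damp. Could aerotolerant organisms grow enough to make donors look alike? They would have to become a substantial share of the reads, because Bray–Curtis is driven by abundant taxa. In healthy adults, organisms such as E. coli usually start at around one percent or less, and a lag followed by a few hours at room temperature on drying paper allows little multiplication. The dominant anaerobes may die, but their DNA stays on the card. Any resulting shifts should be small beside the differences between unrelated adults, who often have different dominant taxa altogether.

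I therefore expect between-donor distances to be about the same as those among the original stools, extracted and sequenced the same way. Duplicate cards should sit much closer to each other than to other donors, and their distance will show the technical noise. Nearly tied pairs may swap rank, but clearly contrasting donors will remain so, and I can choose them from this matrix as planned.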